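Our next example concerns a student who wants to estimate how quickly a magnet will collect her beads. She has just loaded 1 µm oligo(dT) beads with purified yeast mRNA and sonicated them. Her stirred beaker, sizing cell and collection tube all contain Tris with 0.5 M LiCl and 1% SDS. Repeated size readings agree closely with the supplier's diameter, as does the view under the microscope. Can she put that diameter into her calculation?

Yes, she can. We would worry if the loaded beads had been moved into deionized water, where they can form agglomerates several micrometers wide in minutes. Hers are freshly dispersed and remain in high-salt SDS buffer throughout, where they stay separate, as her observations confirm.

She therefore balances magnetic force against Stokes drag as usual. The speed is v = F/(3πηd), with F the force on one bead, η the buffer viscosity and d the measured diameter. Where the force is roughly uniform, travel distance divided by speed estimates the collection time.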